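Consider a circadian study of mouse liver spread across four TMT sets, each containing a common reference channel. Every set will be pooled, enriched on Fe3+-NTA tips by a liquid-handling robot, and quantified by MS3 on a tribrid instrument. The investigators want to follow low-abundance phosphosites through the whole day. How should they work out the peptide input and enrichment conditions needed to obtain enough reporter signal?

Begin with what produces a reporter signal. For one phosphopeptide in channel c,

S(c) = A(c) × R × k,

where A is the amount loaded, R is enrichment recovery and k is the instrument response. Pooled channels share R and k, so

S(c) / S(reference) = A(c) / A(reference).

Recovery cancels. Ratios can therefore look normal while a falling R pushes weak sites below detection. Specificity is no measure of R either, as it is calculated entirely from the eluate.

It is tempting to insert R from unlabeled work. However, TMT-labeled phosphopeptides can pass through Fe3+-NTA, and neither a reference channel nor MS3 restores them. R must be measured with labeled material.

Labeling also changes k, so raw signals from labeled and unlabeled samples cannot be compared directly. Instead, label half a pilot digest, mock-label the remainder, enrich equal amounts, and re-enrich the flow-throughs and washes. With first-eluate signal E and recaptured signal F, calculate for each half

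L = F / (E + F).

A larger L only with TMT implicates the label or its by-products. Equal losses indicate buffer, handling or capacity.

Since F omits peptides that never bind, obtain absolute recovery from equal amounts of labeled standards added to matched aliquots:

R = signal when added before enrichment / signal when added afterward.

Make these measurements on the robot in both the usual buffer and 0.5% acetic acid, the first alternative to try for escaping peptides. For the latter, equilibrate with 0.5% (v/v) acetic acid at pH 3.0, load the desalted material, and wash with 1% trifluoroacetic acid in 80% acetonitrile, then 0.5% acetic acid. Elute with 200 mM ammonium dihydrogen phosphate and desalt.

Finally, required input equals the input needed at full recovery divided by R, so halving R doubles it. Keep the usual buffer if little escapes, adopt the milder one if it loses less with acceptable specificity, and size each set from its labeled R, within tip capacity.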